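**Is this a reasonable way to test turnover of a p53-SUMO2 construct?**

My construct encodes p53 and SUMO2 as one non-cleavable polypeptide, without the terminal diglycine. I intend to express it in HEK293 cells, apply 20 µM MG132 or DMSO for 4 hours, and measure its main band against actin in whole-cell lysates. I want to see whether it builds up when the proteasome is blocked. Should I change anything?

**Best answer:** Your design is fine. The trouble comes when SUMO has to be attached enzymatically, specifically on p53 fused to the ZNF451 E3 module, where MG132 cuts the SUMO2/3 signal recovered from cleared HEK293 lysates. Since labs don't all see the same response to proteasome inhibition, that experiment calls for checking SUMO2/3 per unit of fusion against vehicle.

Your SUMO2 is translated as part of the protein, so every molecule in the main band has it without any conjugation. Run the treatment as written and compare the actin-normalized bands.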